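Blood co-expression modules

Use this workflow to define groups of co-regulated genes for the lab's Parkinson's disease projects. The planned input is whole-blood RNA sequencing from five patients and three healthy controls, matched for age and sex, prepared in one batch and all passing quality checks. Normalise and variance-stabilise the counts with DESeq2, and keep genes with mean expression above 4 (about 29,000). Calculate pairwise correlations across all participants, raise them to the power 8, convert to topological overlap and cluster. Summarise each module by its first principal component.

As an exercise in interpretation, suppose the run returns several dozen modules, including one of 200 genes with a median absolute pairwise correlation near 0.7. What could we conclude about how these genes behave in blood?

Each correlation here measures how similarly two genes rise and fall across just eight people. The first question is therefore what the workflow would return if no genes were co-regulated at all. With eight independent, roughly normal values, chance correlations have a standard deviation of about 0.38, and about 5% exceed 0.7 in absolute value. Among 29,000 genes, each would have roughly 1,500 such partners by accident.

Those partners also resemble one another. Eight centred values leave only seven dimensions, so thousands of profiles must point in similar directions, and clustering selects those neighbours. Raising correlations to the eighth power and calculating topological overlap sharpens the groups without adding information. Noise alone could thus yield dozens of modules, including 200 genes with a median absolute correlation near 0.7. Their first principal component would look convincing too, because the genes were chosen for their similarity. Good sequencing quality and a single batch do not prevent this.

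Real covariation would also be ambiguous, because whole-blood RNA reflects cell proportions as well as transcription within cells. Ordinary differences in neutrophil or reticulocyte abundance can move hundreds of transcripts together, and one unusual donor could dominate a module.

The supportable conclusion is only that these 200 genes had similar or mirrored profiles in these eight samples. Some modules may contain real biology, but this size and correlation do not distinguish one from chance, and membership would probably change substantially in new donors. The modules should not be adopted as co-regulated or Parkinson's-related gene sets. Shuffling sample labels independently for each gene and rerunning the workflow would show what noise produces. Usable modules should be defined in a larger blood cohort, with roughly 20 people as a bare minimum and preferably many more, accounting for cell composition and checking preservation in independent data. These eight samples could then be scored against them.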